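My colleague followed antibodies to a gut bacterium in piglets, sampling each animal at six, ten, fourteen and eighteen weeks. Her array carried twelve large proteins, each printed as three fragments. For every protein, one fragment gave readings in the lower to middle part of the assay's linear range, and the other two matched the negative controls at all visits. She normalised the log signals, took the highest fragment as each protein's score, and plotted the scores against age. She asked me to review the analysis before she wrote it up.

The maximum is a suitable score here, and she should keep it.

It becomes misleading in an age comparison when one fragment is already high and stays there, through a biological plateau or assay saturation, while other fragments change below it. The score then follows the flat fragment and loses the developing responses. That situation calls for averaging the log signals of all the fragments.

In her data, two fragments of every protein remain at background throughout, so there is no second response to conceal. The responding fragment is within the linear range and has room to register a rise or a fall. Her maximum simply follows the only informative spot. Averaging would weaken the result, because a change of d log units in one of three fragments would appear as d/3.

She can finish the analysis in the usual way:

1. Keep the normalised log signals, applying the same spot quality rules at all four visits.
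2. For each piglet, protein and visit, take the largest of the three fragment values.
3. Plot these scores against age, joining the points from each animal so that individual trajectories remain visible.
4. Subtract each piglet's score at six weeks from its later scores, and summarise those differences with confidence intervals.
5. If she tests for age effects, use an analysis that accounts for repeated samples from the same animal, and adjust for testing twelve proteins.
6. Name the responding fragment beside each result, so that readers know which region the curve describes.

Her methods section should state that proteins were scored by their highest fragment, that this fragment was within the linear range, and that the remaining fragments were unreactive. Those facts justify her choice, and nothing needs to be rescored.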